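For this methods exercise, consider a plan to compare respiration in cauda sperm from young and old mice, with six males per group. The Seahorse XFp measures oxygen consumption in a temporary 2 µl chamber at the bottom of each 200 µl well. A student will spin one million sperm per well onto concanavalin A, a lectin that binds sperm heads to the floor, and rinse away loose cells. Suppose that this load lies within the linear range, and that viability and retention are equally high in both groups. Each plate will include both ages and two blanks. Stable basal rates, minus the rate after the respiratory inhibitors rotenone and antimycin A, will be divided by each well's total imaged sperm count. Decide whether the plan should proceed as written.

The sperm leave the cauda with some fluid, debris and perhaps a few epithelial or blood cells. Could those passengers supply an age difference? Concanavalin A would bind some of them too, but an ordinary cauda preparation is overwhelmingly sperm, and nothing here suggests enough contamination to rival a million of them.

Next the cells are spun down and rinsed. If old sperm stuck less well, I would be comparing a selected subset with a nearly complete population. Retention is equally high, though, so that objection goes. Dead sperm would enter the count without consuming oxygen, but equally high viability removes that source of bias as well. The cells are now tethered by their heads with their tails free. Their energy demand may differ from that of free swimmers, but both ages face the same defined condition.

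Then the probe descends, and only 2 µl of the 200 µl is enclosed. This gives me pause, because with a suspension I would measure about one percent of the cells and divide by all of them. These sperm are on the floor, however, which is where the chamber forms. The probe displaces medium while the cells stay put, and the rinse has already removed those that could swim in and out. The population I count is therefore essentially the one I measure, and any small edge effect should be shared by both groups.

Could so many cells exhaust that little volume? The load is within the linear range and the basal rates are stable, which argues against both oxygen starvation and progressive detachment. Rotenone and antimycin A then leave the nonmitochondrial consumption for subtraction, and stopping the tails should not release heads held by lectin. The blanks cover background drift, while having both ages on each plate keeps run differences from posing as age. Six males per group may miss a subtle effect, but that limits precision without biasing the comparison.

I am fairly confident that this measures basal mitochondrial respiration per sperm fairly in both groups, and I would proceed as written.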